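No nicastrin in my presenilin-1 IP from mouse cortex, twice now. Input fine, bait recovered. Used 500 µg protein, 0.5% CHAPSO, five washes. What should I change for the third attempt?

My best bet is that the complex is coming apart in the detergent. Nicastrin normally stays with presenilin-1 in CHAPSO, so first check that your washes contain it too, with no Triton, NP-40 or deoxycholate at any step.

For the third attempt, I'd change these:

- Solubilise a cortical membrane pellet in 1% CHAPSO, 50 mM HEPES pH 7.4 and 150 mM NaCl with protease inhibitors for an hour on ice. Lipid-rich brain can overwhelm 0.5%, which is near the critical micelle concentration.
- Clear at 100,000 g, use about 1 mg protein, and give three quick, cold washes in 0.5% CHAPSO.
- Run a second presenilin-1 antibody against a different region in parallel, since yours may favour free presenilin or an epitope masked in the complex.

Save the unbound fraction and first wash, and blot for nicastrin, PEN-2 and both presenilin fragments. Recovering only the fragment your antibody recognises suggests dissociation or an epitope problem. If both fragments and PEN-2 come down, suspect nicastrin detection, load more eluate and look around 110 to 130 kDa. An antibody can detect nicastrin in the input yet miss the bound pool, possibly because that pool is glycosylated differently. To check, probe the same eluate with a second antibody against a separate epitope away from the sugars, such as the cytoplasmic C-terminus. Elute at 37°C for 15 minutes in sample buffer, because presenilin aggregates when boiled.

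If it is still blank, try the reciprocal IP with an antibody against the nicastrin C-terminus, alongside an IgG control.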